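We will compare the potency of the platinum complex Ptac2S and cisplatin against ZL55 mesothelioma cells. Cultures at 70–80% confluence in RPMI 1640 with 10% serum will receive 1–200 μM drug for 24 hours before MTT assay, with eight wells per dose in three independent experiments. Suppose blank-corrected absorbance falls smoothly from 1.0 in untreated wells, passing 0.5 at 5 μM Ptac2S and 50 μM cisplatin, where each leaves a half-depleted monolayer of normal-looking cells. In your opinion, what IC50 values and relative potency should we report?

I'll trace the signal from the drug in the well to the absorbance. Each compound first meets medium and serum, where some will bind protein or exchange ligands before entering cells. The two may lose different fractions, but that is part of their potency under these conditions, and an IC50 conventionally refers to the concentration added.

Next, cells die, detach or stop dividing, and those remaining reduce MTT to formazan. Here I wonder whether Ptac2S could suppress that reduction in living cells and so look more potent than it is. To explain a tenfold gap, it would have to halve the signal at 5 μM while leaving cell numbers largely intact. I would then see a nearly full monolayer making little formazan. Instead, about half the cells remain, they look normal, and they give half the absorbance. Signal per cell is therefore roughly unchanged for both drugs. Judging a monolayer by eye could hide a modest metabolic effect, but hardly one large enough to overturn the comparison.

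Finally, the formazan is dissolved and read. Detached cells may be left behind when medium is removed, but these are mostly dead or dying. An untreated absorbance of 1.0 is in the usual working range, and the smooth decline and matching cell loss give me no reason to suspect meaningful saturation. With the blank already subtracted, 0.5 represents half the control signal.

I would report IC50 values of about 5 μM for Ptac2S and 50 μM for cisplatin, making Ptac2S about ten times as potent against ZL55 cells. I would take the final values and confidence intervals from curves fitted to the three experiments, and label them as 24-hour MTT values in 10% serum, since cisplatin acts slowly and the ratio could differ with longer exposure.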